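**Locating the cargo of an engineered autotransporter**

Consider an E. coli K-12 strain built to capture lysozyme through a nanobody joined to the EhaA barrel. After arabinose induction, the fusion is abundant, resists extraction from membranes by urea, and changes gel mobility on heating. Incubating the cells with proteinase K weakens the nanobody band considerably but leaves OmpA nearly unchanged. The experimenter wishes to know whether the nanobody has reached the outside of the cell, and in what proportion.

These observations leave the question open. Urea resistance and heat modifiability establish that the barrel is inserted and folded, but do not locate its cargo. Digestion locates the cargo only to the extent that the enzyme stays outside, and a troublesome fusion can breach the envelope. OmpA reports such breaches poorly, perhaps because anchoring shelters it. It can remain about nine-tenths intact when soluble periplasmic protein has almost halved. A wholly internal nanobody may therefore lose half its signal.

The proper baseline is **the loss of a soluble periplasmic protein from the same cells**. Because damage depends on the construct, an empty-vector culture cannot supply it.

Each induced culture is divided into a mock portion and a portion digested with proteinase K, initially at 100 µg/ml for 30 minutes at 37 °C. PMSF ends the reaction, and both portions are probed for the fusion, OmpA and the soluble chaperone SurA. The ratio of treated to mock signal is called F for the fusion and S for SurA.

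When F equals S within replicate variation, exposure has not been demonstrated. When F is clearly lower, exposure is supported, and

exposed fraction ≈ 1 − F/S.

This unvalidated estimate presumes that internal fusion disappears as readily as SurA. A low S calls for a qualitative conclusion and another attempt with milder induction or 60 minutes of digestion on ice.

The conclusion is then confirmed by immunofluorescence of unpermeabilized cells, with displayed and periplasmic controls, although a masked epitope can also prevent staining. Phase contrast should accompany this step, as elongation reveals stress that growth curves may conceal.

Evidence for the size of the artifact is limited and semi-quantitative, so S must be measured for every construct. Protease-resistant cargo produces the opposite error, and released cargo requires examination of the medium.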